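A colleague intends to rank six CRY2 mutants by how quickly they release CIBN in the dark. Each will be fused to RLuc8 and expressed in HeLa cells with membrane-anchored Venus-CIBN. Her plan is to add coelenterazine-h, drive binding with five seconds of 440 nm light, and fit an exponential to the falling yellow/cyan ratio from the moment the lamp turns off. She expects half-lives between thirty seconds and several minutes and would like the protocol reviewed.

A BRET decay reports dissociation only if the stimulus leaves the light-producing reaction undisturbed, and this stimulus does not. Five seconds at 440 nm dims RLuc8 with coelenterazine-h, even without attached sensing domains or fluorescent proteins. In an ERK sensor it also drives the yellow/cyan ratio upward with no CRY2 present. Luminescence recovers over two minutes or less, the very interval in which her faster mutants should let go. If her pair's ratio is similarly affected, the fits will blend unbinding with reporter recovery and could misorder the mutants. Dropping the first two minutes would sacrifice most of the fastest decays.

The main revision is to excite at 490 nm, with a passband that keeps out 440 nm. CRY2 remains activatable there, while cyan output is unaffected even by five seconds at 180 µW/cm². She should start well below that, with one 100 ms pulse at 55 µW/cm².

That dose recruits ordinary CRY2 fusions to membrane CIBN, but mutants need not be equally sensitive. She should image an mCherry-tagged version of each and see it translocate before interpreting its BRET curve.

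She also needs cells containing donor and acceptor with no CRY2. Membrane-targeted RLuc8 alongside Venus-CIBN would provide a ratio with no light-dependent binding behind it. With coelenterazine-h present, she should acquire a baseline, give the chosen pulse and follow cyan, yellow and their ratio for a further three minutes. A deflection in the ratio calls for less light, followed by another control run and another look at translocation for all six mutants.

I recommend approving the comparison with 490 nm substituted, and fitting dissociation rates once the same pulse recruits every mutant and produces no deflection in the CRY2-free cells.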